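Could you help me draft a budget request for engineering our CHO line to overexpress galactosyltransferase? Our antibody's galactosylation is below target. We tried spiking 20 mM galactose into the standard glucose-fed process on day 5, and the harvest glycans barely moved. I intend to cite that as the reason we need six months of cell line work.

Run one more culture round before requesting that money. Galactose can do little as a spike yet succeed as a large part of the sugar feed. From day 4, make it 0, 10, 21, 42 or 83% of each feed's usual sugar mass, with glucose supplying the remainder. Back off if glucose is depleted. Success elsewhere is uneven, and may reflect dose or timing rather than ratio, so compare identical galactose schedules with glucose uncut. If you reach target at acceptable titer and confirm it in bioreactors, engineering may be unnecessary.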